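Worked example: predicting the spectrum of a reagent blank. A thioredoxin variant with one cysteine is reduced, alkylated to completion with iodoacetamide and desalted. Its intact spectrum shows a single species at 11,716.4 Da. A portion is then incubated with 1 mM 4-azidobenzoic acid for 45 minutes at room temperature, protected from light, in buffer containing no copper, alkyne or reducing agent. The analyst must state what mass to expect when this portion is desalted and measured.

A hasty answer, prompted by the words "cysteine" and "azide", would list two products that this sample has no means of forming. Such products deserve a place when a reactive free thiol meets an aryl or heteroaryl azide at millimolar concentration. The thiol can then attack within an hour, unaided by copper, giving a sulfenamide whose shift equals the azide mass less 28.01 Da. A sulfur-loss peak at −32.06 Da may accompany it.

The deciding question is therefore whether a free thiol is present when the azide arrives. Here the only cysteine has already been converted to a stable thioether by iodoacetamide. The sample is equivalent to the thiol-blocked control that one would prepare to suppress this very reaction.

The ordinary prediction stands. Take the measured mass of the alkylated protein as the reference, add nothing for the azide, and expect one species at 11,716.4 Da. The 57.05 Da contributed by alkylation is already included in that figure. Deconvolute with the routine settings and report agreement within the normal tolerance of the instrument.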